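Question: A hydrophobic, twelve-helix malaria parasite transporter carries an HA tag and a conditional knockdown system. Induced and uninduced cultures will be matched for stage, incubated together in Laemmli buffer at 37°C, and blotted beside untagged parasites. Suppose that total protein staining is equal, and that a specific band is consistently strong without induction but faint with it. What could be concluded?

Model answer: Unequal loading is the obvious concern, but the matching stain removes it.

A weak signal after warming also raises the possibility of loss during preparation, since a treatment can spare bulk material while removing one sensitive constituent. Some very hydrophobic proteins give no band after 37°C in Laemmli buffer, probably owing to aggregation, and need room temperature to be seen.

That explanation requires this particular protein to tolerate the treatment poorly. The strong uninduced band shows that it blots well at 37°C, as many transporters do. A different transporter could not establish that, but here the control is the same tagged protein, handled identically.

The result would therefore support successful knockdown. Keep the 37°C preparation, quantify unsaturated bands against total protein, and report the reduction relative to the uninduced culture.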